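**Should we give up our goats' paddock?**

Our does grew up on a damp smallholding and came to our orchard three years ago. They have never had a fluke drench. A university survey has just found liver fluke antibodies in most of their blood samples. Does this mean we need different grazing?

**Accepted answer**

Not necessarily. Flukes picked up in youth can survive for years, so many untreated does could remain positive without catching anything in your orchard. Get numerical antibody results and faecal egg counts or antigen tests. Weak antibodies with few eggs hint at lingering infection, while strong results on both hint at reinfection. That guide comes from sparse cattle evidence, so verify it by grazing seronegative goats only in the orchard and retesting after the season. If they turn positive, the orchard is implicated. Meanwhile, ask your vet about treating the does.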